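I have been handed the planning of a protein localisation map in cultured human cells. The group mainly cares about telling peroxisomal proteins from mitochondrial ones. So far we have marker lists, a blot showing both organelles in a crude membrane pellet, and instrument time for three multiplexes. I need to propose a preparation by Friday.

My instinct is to run a gradient, but do I need clean fractions? I only need reproducibly different distributions, and one mixed pellet doesn't exclude those.

An 8–18% iodixanol gradient sorts by density and may leave this pair close together. Denser gradients work after pelleting in mouse liver, but I can't assume that carries over. Pelleting rate depends on diameter squared, and mitochondria run larger, which is probably why finely stepped spins can separate them.

I'll therefore lyse gently in isotonic sucrose without detergent, clear at 200 × g, and take nine pellets up to 120,000 × g, plus the supernatant. Each replicate gets one multiplex, with profiles normalised to sum to one.

I'll look at later components and divide mean between-set marker distances by mean within-set distances, treating ratios near one as unresolved. My likely trouble spots are peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion, with endosomes possibly shadowing peroxisomes. I'll merge unresolved classes before classifying and check cross-validated F1 scores.

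The evidence is narrow and labs disagree, so Friday's proposal starts with a marker pilot.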